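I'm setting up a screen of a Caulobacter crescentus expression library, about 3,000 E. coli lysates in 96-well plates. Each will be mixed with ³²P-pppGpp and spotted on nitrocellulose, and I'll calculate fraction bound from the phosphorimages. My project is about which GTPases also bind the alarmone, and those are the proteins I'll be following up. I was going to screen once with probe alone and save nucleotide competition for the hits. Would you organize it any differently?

No, your plan suits your question. A second library-wide pass with unlabeled GTP is worthwhile when the aim is to discover proteins that prefer (p)ppGpp to GTP. Such a protein can narrowly miss the cutoff in a plain screen and stand out with competitor, although that gain is known for only one target. You are after GTPases, which bind GTP themselves. Adding it across the library could displace your probe from the very proteins you want.

Use about 0.2 nM ³²P-pppGpp with no competitor. On each plate, subtract the mean fraction bound from each well's value and divide by the plate standard deviation. Take wells scoring above 2.5, and check which encode known or predicted GTPases.

Then assay those hits with and without 100 µM unlabeled GTP. A loss of signal is consistent with binding both nucleotides, so it is no reason to reject a candidate in your project. Confirm the interactions with binding curves on purified protein. Go ahead with the single plain screen, and keep competition for the hits.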